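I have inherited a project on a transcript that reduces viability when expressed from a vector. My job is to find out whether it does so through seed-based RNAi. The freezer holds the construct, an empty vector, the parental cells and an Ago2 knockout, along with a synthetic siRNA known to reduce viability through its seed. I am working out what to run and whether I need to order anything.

Ordinarily I would show that the transfected siRNA fails in the knockout and call any remaining toxicity RNAi-independent. But expressed shRNAs can stay active where that siRNA fails, possibly through other Argonautes. Findings differ between labs, so I must check our cells.

I'll order two seed-acting shRNAs and a scrambled control, match my transcript's vector, selection and timing, verify expression, and compare against scrambled within each genotype. Continued transcript toxicity counts against RNAi only if the knockout rescues those shRNAs. Otherwise, I'll write that Ago2 is dispensable here and RNAi remains possible.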